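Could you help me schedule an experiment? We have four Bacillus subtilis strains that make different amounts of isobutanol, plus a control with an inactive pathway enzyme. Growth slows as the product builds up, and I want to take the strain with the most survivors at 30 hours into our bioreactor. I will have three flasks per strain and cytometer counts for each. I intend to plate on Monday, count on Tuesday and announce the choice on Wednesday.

Postpone the choice until every strain's colony count has stopped rising, which may take you into the following week. Bacteria stressed by their own product can keep producing new colonies for about five days, and related strains need not keep the same pace. Tuesday's leader may just recover fastest, while a straggler has far more survivors.

On Monday, spread several dilutions from each flask on nonselective agar, and set aside blank plates as contamination checks.

On Tuesday, dot each colony on the plate base and record provisional totals. Keep all dilutions at room temperature, protected from drying.

Recount daily through at least Saturday, continuing until each strain has had two successive days with nothing new. I cannot vouch for the timing in Bacillus, so follow your counts.

Then use plates bearing 30–300 colonies to calculate CFU/mL = colonies / (mL plated × fractional dilution). Divide by the cytometer's cells/mL and choose on that value, reporting recovery time alongside it. Dividing Tuesday's totals by the final ones will show whether an early comparison would have been fair.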